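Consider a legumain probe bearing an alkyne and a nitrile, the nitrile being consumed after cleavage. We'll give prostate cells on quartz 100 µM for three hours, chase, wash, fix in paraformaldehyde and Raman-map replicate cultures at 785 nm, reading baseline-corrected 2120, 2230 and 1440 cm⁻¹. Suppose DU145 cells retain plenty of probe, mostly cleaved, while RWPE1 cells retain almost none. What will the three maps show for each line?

Raman bands report particular bonds, so we read the alkyne at 2120 cm⁻¹ as total probe, the nitrile at 2230 cm⁻¹ as uncleaved probe, and CH₂ bending at 1440 cm⁻¹ as cellular lipid and protein. Could the cells themselves mimic the probe? They contain essentially no triple bonds, fixation adds none, and baseline correction removes broad background, so both probe bands lie in a silent window.

For DU145, we expect a strong intracellular 2120 signal, a weak 2230 signal from the little uncleaved probe remaining, and clear cell bodies at 1440. For RWPE1, we expect equally recognisable cells at 1440, with both the 2120 and 2230 maps close to background.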